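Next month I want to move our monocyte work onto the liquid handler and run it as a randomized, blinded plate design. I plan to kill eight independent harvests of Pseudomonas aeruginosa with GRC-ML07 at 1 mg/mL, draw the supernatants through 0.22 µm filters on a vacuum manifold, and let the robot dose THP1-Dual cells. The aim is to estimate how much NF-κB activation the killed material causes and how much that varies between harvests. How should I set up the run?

The manifold step has to change before I program anything. Supernatant from P. aeruginosa killed with this lysin activates NF-κB severalfold, but after 0.22 µm filtration it reads at baseline. Randomizing and blinding cannot restore activity lost before dosing. I could get eight flat readings in close agreement and wrongly call the material inactive.

So the robot must dose unfiltered supernatant, and I need agar plates to establish that it is sterile. My order of work will be as follows.

1. I will split each supernatant, keeping most of it unfiltered and sending the remainder through the manifold. Each pair must come from one harvest, so that differences between harvests cannot pass for a filter effect.
2. I will spread 100 µL of every portion on Mueller–Hinton agar and incubate overnight at 37 °C. I will accept only pairs with no colonies, because live bacteria would confound the response.
3. I will have the robot add 20 µL of sample to 50,000 monocytes in 180 µL, with both members of a pair on the same plate.
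4. I will include buffer wells to define baseline and lysin-only wells to show any response to the enzyme preparation itself.
5. After 20 hours, I will read the reporter and check that the monocytes are viable.

With sterile samples and healthy cells, a lower reading from the filtrate means that filtering underestimates the activity. A pair with both members at baseline tells me nothing about the filter. I will describe the result as supernatant activity, since the whole lysate may hold more.

The mean response and the variation between harvests will both come from the unfiltered wells. The filtrates will go in a separate column, for comparison only.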